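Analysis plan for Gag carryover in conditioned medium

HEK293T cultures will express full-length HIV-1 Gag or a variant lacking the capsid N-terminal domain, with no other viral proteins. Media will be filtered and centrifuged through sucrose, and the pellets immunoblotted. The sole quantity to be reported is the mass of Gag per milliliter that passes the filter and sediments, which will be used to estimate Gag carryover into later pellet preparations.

Pellet bands mislead when taken as proof of assembly, since this variant gives one even though its producer cells show no recognizable particles. Here the endpoint is sedimentable Gag itself, which is the same whatever carries it, so microscopy is unnecessary. We will process equal volumes from independent transfections, use an antibody that recognizes both proteins equally, and read bands against standards within the linear range. After subtracting empty-vector background, we will divide total pellet Gag by starting volume and report each construct's mean and spread as filterable, sedimentable Gag.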